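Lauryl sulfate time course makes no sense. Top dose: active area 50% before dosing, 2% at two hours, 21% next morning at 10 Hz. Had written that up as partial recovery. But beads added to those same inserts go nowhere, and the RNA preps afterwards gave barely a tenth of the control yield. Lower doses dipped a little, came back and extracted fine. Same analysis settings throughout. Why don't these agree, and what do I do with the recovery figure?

Withdraw the recovery claim for now. The top dose most likely stripped or killed much of the epithelium, which explains both the RNA yield and the stationary beads. Active area and frequency come from the same pixel fluctuations, so both can look convincing over largely dead tissue. The lower doses do look like real recovery.

The 21% may come from detached ciliated cells or loose fragments, which can keep beating at 10 Hz without transporting anything. Debris or noise over bare membrane can also pass a fixed threshold. Alternatively, attached islands survived but are too sparse to move beads.

Watch the raw movies with the activity mask overlaid. Rocking or spinning clumps above the cell plane indicate sloughing, fixed patches with varied frequencies indicate survivors, and an identical 10 Hz everywhere suggests vibration or flicker. If you saved medium or washes, check for LDH and shed cells, remembering that lauryl sulfate can inhibit LDH.

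Repeat the top dose with vehicle and an intermediate dose, imaging the same fields before and after a gentle warm wash. Add TEER and resazurin viability on the filmed inserts, since TEER can also collapse in tissue that survives. Fix parallel inserts for nuclei, ZO-1 and acetylated tubulin at 24 and 72 hours. I would only troubleshoot the extraction if that shows an intact sheet.

Keep the data point, labelled as residual motion without detectable transport, with the RNA yield beside it. If low viability and barrier collapse or cell loss confirm destruction, report that dose as cytotoxic and leave it out of both active area and frequency fits.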